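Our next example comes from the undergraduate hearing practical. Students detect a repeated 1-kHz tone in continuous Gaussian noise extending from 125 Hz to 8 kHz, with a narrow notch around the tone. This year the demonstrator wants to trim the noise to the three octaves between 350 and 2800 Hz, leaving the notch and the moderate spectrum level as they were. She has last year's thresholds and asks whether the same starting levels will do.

Trimming a masker to three octaves around the signal can cost roughly 20 dB when it consists of a few randomly changing tones, because the signal stops standing out from them. But her masker is steady noise, which offers no stray pitches to confuse with the target. The usual calculation of energy passing through the auditory filter therefore applies. She has removed only remote frequencies and kept the spectrum level, so that energy is practically unchanged. She should expect about the same thresholds and reuse last year's starting levels.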